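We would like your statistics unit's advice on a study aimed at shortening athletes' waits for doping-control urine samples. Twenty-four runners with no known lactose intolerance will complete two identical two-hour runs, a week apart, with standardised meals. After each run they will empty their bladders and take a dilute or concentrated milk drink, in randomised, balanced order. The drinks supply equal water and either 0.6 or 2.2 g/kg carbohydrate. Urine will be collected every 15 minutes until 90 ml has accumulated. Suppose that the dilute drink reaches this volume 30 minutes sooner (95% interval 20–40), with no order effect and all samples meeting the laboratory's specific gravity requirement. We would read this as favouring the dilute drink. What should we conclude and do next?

Let's start with what could make those 30 minutes misleading. Runners differ in sweating and urine production, but each serves as their own control, with identical runs and standardised meals. Carryover seems unlikely after a week, particularly with balanced order and no order effect. Leftover urine cannot explain it either, since everyone empties their bladder before drinking.

What about collecting only every 15 minutes? That rounds individual times upwards, but it does so in both arms, and it is hard to see it creating a difference of two whole collection intervals. The faster drink could also have produced urine too dilute for testing, which would defeat the purpose. Every sample met the specific gravity requirement, though, so that objection goes.

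The drinks themselves deserve more thought. For a 70 kg runner, we are comparing 42 g with 154 g of carbohydrate. If much of that is lactose, the larger dose could exceed digestive capacity even in someone with no known intolerance, holding water in the gut. Concentrated milk may also bring more protein and salt, and it should leave the stomach more slowly. Would any of that reverse your choice? I don't think so. Those are all ways the concentrated drink could delay urine despite supplying equal water. They would undermine a claim that carbohydrate specifically makes the kidneys retain water, but you are only choosing between two drinks, and you measured the outcome you care about.

That leaves how far the choice extends. The difference could arise entirely because concentrated milk slows things down, so we cannot say that dilute milk beats whatever athletes currently drink. Your stated reading does not require that, however.

So I am fairly sure you are right: after this kind of run, the dilute drink gives an acceptable sample about half an hour sooner, plausibly 20 to 40 minutes. Go ahead with the design, report that paired difference, and recommend the dilute drink over the concentrated one, keeping the recommendation to the two you compared.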